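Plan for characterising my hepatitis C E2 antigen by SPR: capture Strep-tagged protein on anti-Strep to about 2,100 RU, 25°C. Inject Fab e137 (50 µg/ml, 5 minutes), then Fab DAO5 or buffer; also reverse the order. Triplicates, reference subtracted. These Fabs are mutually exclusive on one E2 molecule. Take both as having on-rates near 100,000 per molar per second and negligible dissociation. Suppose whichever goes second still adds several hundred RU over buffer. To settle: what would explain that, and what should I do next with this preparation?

Let's first ask whether the opening injection simply leaves sites empty. A roughly 50 kDa Fab at 50 µg/ml is 1 µM, giving an observed rate near 0.1 per second. Five minutes is about thirty time constants. Leaving even a tenth unoccupied would need binding over ten times slower, and transport limitation is unlikely to do that at this concentration. With negligible dissociation, sites don't reopen either.

Now we check the supporting materials. The buffer run accounts for E2 leaking off, and the reference removes bulk shifts. The anti-Strep surface could capture the Fabs if they also carry Strep tags, but nothing says they do, and a Fab injection over anti-Strep alone would reveal it. Capture or crowding could hide some epitopes, but is unlikely to create several hundred RU of selective binding in both orders. That is a substantial population, since full occupancy should give very roughly 2,000 to 3,000 RU.

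We are therefore most likely looking at at least two E2 conformational populations, one recognised by e137 and the other by DAO5. They cannot be exchanging rapidly at 25°C, or the first Fab would trap both.

Next we should separate them. Deplete the preparation with immobilised e137, and separately with DAO5, then repeat the SPR on each flow-through. Each should lose binding to the depleting Fab and retain binding to the other. Size exclusion and non-reducing SDS-PAGE will show whether either population is aggregated or disulfide-linked, and retesting after incubation will distinguish slow interconversion from stably different folds.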